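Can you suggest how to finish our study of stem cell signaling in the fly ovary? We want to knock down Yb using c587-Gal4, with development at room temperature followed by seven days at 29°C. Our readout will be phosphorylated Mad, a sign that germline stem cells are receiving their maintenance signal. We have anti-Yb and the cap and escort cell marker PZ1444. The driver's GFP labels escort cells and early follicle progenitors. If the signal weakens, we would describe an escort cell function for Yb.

In the Drosophila germarium, c587-driven Yb knockdown extends into cap cells, although they show no GFP. On your schedule, Yb becomes essentially undetectable in both cap and escort cells, so weaker signaling could originate in either.

Stain Yb in knockdown and driver-only ovaries before and after the warm week. Find cap and escort cells with PZ1444, separate them by shape and position, and examine the neighboring terminal filament too. Compare each type with the same type in controls, making sure control staining clearly exceeds background. Count a reduction at either time as depletion. Naming one type will require a more selective driver, verified by the same staining.

*"What makes the cap cells lose it, and would the answer change your plan?"*

Probably adult cap cells have enough Gal4 to drive the hairpin but too little for visible GFP. Depletion could instead carry over from larval precursors, where c587 is also active. The plan holds either way, because staining measures the loss itself. Attribute weaker signaling to one or more of the depleted cell types.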